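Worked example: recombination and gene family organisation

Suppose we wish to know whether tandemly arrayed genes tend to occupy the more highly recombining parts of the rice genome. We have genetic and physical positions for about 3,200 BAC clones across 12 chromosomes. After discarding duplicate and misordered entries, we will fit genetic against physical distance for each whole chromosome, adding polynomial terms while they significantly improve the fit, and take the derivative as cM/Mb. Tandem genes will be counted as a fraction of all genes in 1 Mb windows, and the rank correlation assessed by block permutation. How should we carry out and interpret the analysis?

Carry out the analysis as planned, and read a significant positive correlation as evidence that tandem genes make up a larger share of genes in broadly high-recombination regions.

Evaluate each chromosome's derivative at the midpoint of every window, pair it with that window's tandem fraction, and calculate Spearman's correlation over the roughly 380 windows. Using a fraction allows for differences in overall gene density. For the null distribution, shuffle blocks of adjacent windows, choosing blocks long enough to preserve the similarity between neighbours, and recalculate the correlation several thousand times.

Could a single polynomial spanning both arms and the centromere invent peaks and troughs? It can round off the centromeric trough and misjudge the chromosome tips, but to change our answer it would have to reorder a substantial share of the windows. We have roughly 270 clones per chromosome before filtering, or about eight per megabase, which constrains the curve well. The main contrast, between suppressed pericentromeric regions and recombining arms, extends over many megabases and will survive the fit. Smaller local errors will mostly weaken a rank correlation slightly, so the polynomial is adequate for this regional question.

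Report the coefficient with its permutation P value. A positive value supports the proposed tendency, a negative value indicates the reverse, and one near zero indicates little monotonic association at this scale. The correlation describes where arrays lie, without establishing that recombination created them.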